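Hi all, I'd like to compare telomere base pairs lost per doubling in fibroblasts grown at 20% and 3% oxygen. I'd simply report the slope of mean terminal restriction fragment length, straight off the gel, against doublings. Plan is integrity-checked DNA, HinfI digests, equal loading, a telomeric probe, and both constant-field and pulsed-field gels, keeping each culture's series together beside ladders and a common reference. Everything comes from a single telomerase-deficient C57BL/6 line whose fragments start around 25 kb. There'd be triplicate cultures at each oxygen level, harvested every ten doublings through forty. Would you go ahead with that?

A telomeric smear records how far probe-binding fragments migrated, and each fragment contains the repeat tract plus subtelomeric DNA out to the nearest HinfI site. Its length therefore overstates the telomere. The quantity wanted here is a slope, though, and a constant extra segment only moves the intercept. With every culture derived from one line, both oxygen groups start with the same chromosome ends and restriction sites, so I see no need to measure or subtract it.

Next I need a change in fragment length to reflect loss of repeats. Telomerase cannot be refilling the ends, and the integrity check addresses degradation masquerading as shortening. Recombination or clonal takeover remains possible in long cultures, but telomeres starting near 25 kb give little reason to expect strong selection for lengthening, and five time points in three separate cultures should expose jumps or divergent trajectories.

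Could the change be too small to see? If loss were 50 to 100 base pairs per doubling, forty doublings would remove 2 to 4 kb. Constant-field gels alone would compress fragments this long, but pulsed-field gels resolve them. Running each series together keeps gel differences out of its slope, while the ladders and common reference connect the gels.

Longer fragments also bind more probe, which pulls an intensity-based mean upward. For a smear shifting modestly from a shared starting distribution, that is mostly another offset, and I would not expect the remainder to manufacture an oxygen effect. Equal loading limits differences in migration and signal.

The denominator deserves a thought, because primary mouse fibroblasts often stall at 20% oxygen. This is described as a line, however, and slower growth is accommodated by plotting against doublings. An outright arrest would be obvious during routine passaging.

The steps from gel position to net base pairs lost per doubling hold up well enough for this comparison. I would go ahead as planned and compare the three culture slopes at each oxygen level.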